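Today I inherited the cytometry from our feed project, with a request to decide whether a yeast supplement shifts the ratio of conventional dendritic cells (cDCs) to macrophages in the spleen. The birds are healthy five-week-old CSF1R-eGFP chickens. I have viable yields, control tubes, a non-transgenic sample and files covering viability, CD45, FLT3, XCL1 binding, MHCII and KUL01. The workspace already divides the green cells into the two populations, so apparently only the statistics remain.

Both populations descend from an eGFP gate, which means my numerator is incomplete. Something like a fifth of splenic cDCs have little or no reporter signal, even though their surface CSF1R matches that of the green ones. The ratio would come out too low, and any difference in reporter expression between diets could pass for a change in cell balance.

I need to recount before testing anything.

1. I will return to the ungated events and take a broad leukocyte region, then single cells.
2. I will remove dye-positive cells, since XCL1 binding on a dead cell need not mean XCR1, and then keep the CD45-positive events.
3. I will plot all of these on FLT3 and XCL1 axes. My cDCs are the FLT3-high XCR1-positive cluster, bounded by the fluorescence-minus-one control for XCR1 and by the foot of the bright cluster for FLT3. Going lower would put macrophage-like cells in the numerator.
4. I will calculate cDC number as (cluster events ÷ live singlet events) × the matching viable yield.
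5. I will then describe the cluster's eGFP against the non-transgenic sample, keeping both fractions in the count.

I expect XCL1 binding on nearly all FLT3-high cells, with both eGFP fractions MHCII-high and KUL01-negative. MHCII alone cannot rule out macrophage-like cells, and checking that CD3 and Bu-1 are absent would take another stain. An entirely green cluster would send me looking for a surviving eGFP gate or an acquisition threshold. Events that were never recorded would mean collecting new samples.

Multiplying the old ratios by a constant would solve nothing. The one-fifth estimate is tentative, and I do not know that it holds at this age or on either diet. Once each bird has its own full cDC count, I can divide by its separately gated macrophage count and compare the feeds.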